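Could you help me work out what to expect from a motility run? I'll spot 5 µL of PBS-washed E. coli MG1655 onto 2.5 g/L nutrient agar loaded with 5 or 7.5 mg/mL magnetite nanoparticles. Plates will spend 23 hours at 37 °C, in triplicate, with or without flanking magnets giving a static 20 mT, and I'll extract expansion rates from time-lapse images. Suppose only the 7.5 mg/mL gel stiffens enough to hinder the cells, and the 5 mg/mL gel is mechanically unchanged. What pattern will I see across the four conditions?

You should see three conditions expanding at broadly similar rates and one lagging. At 5 mg/mL, plates with and without magnets should match within replicate scatter. At 7.5 mg/mL, taking the stiffening to be field-induced, the plates with magnets should show a slower front and a smaller colony at 23 hours, unless both sets have already reached the rim.

In agar this soft, E. coli swims through water-filled pores, so expansion depends on growth, chemotaxis and how easily cells pass through the network. Only one of your conditions adds enough mechanical hindrance to matter. The particle loading itself could shift the baseline a little, so compare magnet against no magnet within each loading.

Could the field slow the cells directly? MG1655 has no magnetosomes, and at 20 mT the magnetic energies of its molecules are far below thermal energy, so an appreciable effect on growth or swimming is very unlikely. The 5 mg/mL pair also experiences the same field difference, so a match there would leave the gel's response as the sensible explanation for slowing at 7.5 mg/mL.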